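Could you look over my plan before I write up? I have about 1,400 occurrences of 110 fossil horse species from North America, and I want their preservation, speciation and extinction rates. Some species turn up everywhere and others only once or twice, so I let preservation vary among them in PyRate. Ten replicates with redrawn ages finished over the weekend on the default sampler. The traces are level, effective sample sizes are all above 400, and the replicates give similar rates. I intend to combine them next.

Fossil species differ in how readily they are preserved, and with 110 of them PyRate's default Metropolis-Hastings sampler can usually model that comfortably. Keep your Gamma heterogeneity setting (-mG) and combine the runs.

That option becomes a worry when thousands of taxa force a move to Gibbs sampling. The two together can leave each replicate apparently stable while preservation rates differ sharply between replicates, and the remedy there is to drop -mG. You used Metropolis-Hastings, and your replicates agree. Removing the option would only discard variation that your horses appear to show.

Go ahead in the normal way. Remove the burn-in from each log, making sure the cut falls after the initial climb. Pool equal numbers of samples from the ten replicates so that your intervals include dating uncertainty. Summarise preservation, speciation and extinction with posterior means and 95% credible intervals, and report the heterogeneity parameter too. You can take the diversification curves directly from these runs. In your methods, give the sampler, preservation model, chain length and convergence checks.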